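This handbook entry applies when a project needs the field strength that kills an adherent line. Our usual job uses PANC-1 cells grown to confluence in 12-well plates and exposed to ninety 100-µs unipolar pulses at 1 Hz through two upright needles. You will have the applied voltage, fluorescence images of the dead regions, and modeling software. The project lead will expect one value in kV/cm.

The choices in steps 1 and 4 matter most, because a sharp border can still give a wrong answer.

1. Fit a 1.2-mm cathode and a 0.5-mm anode at 2.2 mm between centers. With pulses of about 100 µs and up, a thin cathode can become covered in gas, which reroutes current and can invalidate the model at both needles. Widening it lowers its surface field. Watch the strongest train, and repeat any bubbling runs after eliminating the gas.

2. Model the real needles, well, and liquid depth at 1 V, since all affect the field. Read the field per volt, e, about 5 µm above the plastic, where the cells lie.

3. Pulse in medium containing 25 mM HEPES to limit pH changes. Adjust the voltage until the border lies 0.3–1 mm from the electrode.

4. Stain with propidium after 2–4 hours. Staining within minutes counts cells that would reseal. By the next day, detachment and repopulation can pull the border inward, and losing a fifth of the radius adds about a quarter to the threshold. For each new line, stain separate wells at times up to 24 hours and adopt the time of the largest lesion after resealing. Slowly dying cells may need longer.

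5. Measure r from the anode center to the border, at right angles to the line joining the needles. Cells may peel near the cathode, making that border unreliable.

6. Report V × e(r), where V is the applied voltage. State the pulse duration, number, and rate, because the value applies only to them. Tissue requires separate validation.

7. Repeat at another voltage, which should move the border but preserve the threshold. Check for heating with a thermochromic sheet beneath the tips.

Other labs have had mixed results, and the cutoff and needle sizes are only starting points. Confirm steps 1 and 4 on your own rig.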